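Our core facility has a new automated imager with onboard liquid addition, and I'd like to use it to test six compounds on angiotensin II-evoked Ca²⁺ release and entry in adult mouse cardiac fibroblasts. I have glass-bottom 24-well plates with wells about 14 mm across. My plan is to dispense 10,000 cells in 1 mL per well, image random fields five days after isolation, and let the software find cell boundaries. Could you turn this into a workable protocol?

The most valuable change is to seed a droplet and fill the well later. Filling it immediately gives about 65 cells/mm². That suits boundary detection, but sparse fibroblasts acquire myofibroblast features within about five days. Release shrinks and entry can vanish, making an effective inhibitor look inactive. You want more than roughly 300 cells/mm² wherever you image.

Start each heart's non-myocyte fraction in a 25 cm² flask containing medium with 10% serum, and refresh it after two hours. At 24 hours, detach the cells with trypsin for about three minutes, wash, count, and bring them to 1,000 per µL.

Spot 10 µL centrally in each dry well, clear of the walls. Density is attached cells divided by πd²/4, so a 6 mm footprint gives about 350 cells/mm² if all attach. Avoid anything wider. Incubate the covered plate under humidity for one to two hours, watching the outer wells for drying, then slowly add 1 mL of medium. Replace serum with 0.01% bovine serum albumin at least 24 hours ahead of the run.

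Program fixed fields inside each patch, since random fields will catch bare glass and the sparse margin. Have the software measure small regions within cells instead of complete outlines.

Qualify the plate with vehicle wells. Adding 100 nM angiotensin II in Ca²⁺-free buffer should produce a brief peak, and restoring Ca²⁺ to 2 mM should produce a smaller, maintained elevation. Count nuclei per area, stain parallel wells for α-smooth muscle actin, and keep age and density equal across treatments. A long pretreatment that slows growth could imitate channel block.

The density guideline comes from limited coverslip work in medium 199, so check it with a density series in your plates. Also avoid adding TGF-β, which dampens responses even when cells are crowded.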